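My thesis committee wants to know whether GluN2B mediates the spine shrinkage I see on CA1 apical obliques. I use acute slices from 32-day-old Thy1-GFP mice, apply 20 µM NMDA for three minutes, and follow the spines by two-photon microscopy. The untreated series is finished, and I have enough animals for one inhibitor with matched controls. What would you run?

Most people would use Ro 25-6981, but it can falsely exclude GluN2B. This allosteric drug reduces ion flow, whereas shrinkage depends on agonist binding to GluN2B and continues even when the current is halved.

Block the GluN2B glutamate site competitively instead. Give slices 2 µM conantokin-G for 40 minutes before the baseline, and keep it present throughout. Compare volume with vehicle controls 50–60 minutes after NMDA, counting mice as replicates. Substantial protection supports GluN2B dependence, although you should tell your committee that the peptide's selectivity remains incompletely characterized.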